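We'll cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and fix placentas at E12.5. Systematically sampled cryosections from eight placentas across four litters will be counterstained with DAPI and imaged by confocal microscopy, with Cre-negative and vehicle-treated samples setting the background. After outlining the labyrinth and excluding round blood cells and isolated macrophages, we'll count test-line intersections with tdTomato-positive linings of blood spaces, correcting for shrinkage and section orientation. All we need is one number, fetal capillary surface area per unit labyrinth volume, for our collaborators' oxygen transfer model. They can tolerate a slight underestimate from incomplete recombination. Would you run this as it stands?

If tdTomato marks only fetal endothelium among the linings, the sections should show red outlines around blood spaces, and the intersection counts should give the required surface density. What matters is whether anything else could produce such outlines.

Maternal endothelium cannot, because Cre comes from the father and the dam lacks it. The controls address autofluorescence and uninduced recombination, while labelled blood cells and macrophages are excluded. Capillaries that grow after the pulse should largely inherit the label from existing endothelium, and a slight shortfall is acceptable. Shrinkage and orientation are already handled.

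However, the labyrinth contains two sets of blood spaces. The maternal sinusoids are lined by trophoblast, which derives from the conceptus and carries both the driver and the reporter. Trophoblast in contact with maternal blood can adopt endothelial features, including Cdh5 expression. Whether this transgene recombines in labyrinth trophoblast or its precursors at E10.5 is not established by anything stated, but it is a credible risk. Where the cells fuse, a few recombined nuclei could also spread tdTomato through a broad sheet of syncytium.

The resulting signal would be a thin red lining around a blood space. It would depend on both Cre and tamoxifen, leaving the controls clean, and it would survive the exclusion of round and isolated cells. Since maternal and fetal surfaces are of the same order, extensive labelling could roughly double the estimate, and even patchy labelling could outweigh incomplete recombination. The collaborators would then receive an overestimate while expecting a slight underestimate.

DAPI offers some help, because many fetal red cells are still nucleated at E12.5 and maternal ones are not. But many profiles will be empty or ambiguous, so it cannot assign every intersection.

I would therefore keep the cross, dosing and sampling, but change the counting rule before running this. Add a pan-cytokeratin co-stain to identify trophoblast, and count a tdTomato-positive boundary only when the cell directly facing the lumen is cytokeratin-negative, using profiles with nucleated red cells to establish how fetal capillaries look. The surface density from those intersections is the number to give the modellers.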